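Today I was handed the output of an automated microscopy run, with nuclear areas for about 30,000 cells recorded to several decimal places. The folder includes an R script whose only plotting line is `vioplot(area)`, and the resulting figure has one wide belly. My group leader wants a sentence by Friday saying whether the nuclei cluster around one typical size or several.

What catches my eye is that bare `vioplot` call. Its default smoothing can merge equal groups about 2.5 within-group standard deviations (SD) apart, and 30,000 nuclei won't protect me. Equal Gaussian groups with spread σ, smoothed with Gaussian bandwidth h, keep two peaks only when separated by more than 2√(σ² + h²). I can't assume a textbook h, because implementations differ. So this belly cannot settle the question.

First, and most importantly, I'll run `diptest::dip.test(area)`, after checking that the areas aren't heavily tied by pixel counting or rounding. A small p-value counts against one mode however smooth the figure looks.

Second, I'll replot with `DataVisualizations::MDplot`, which needs no tuning, and compare that with a finely binned histogram.

Third, I'll overlay a Gaussian centred on the median, with SD equal to IQR/1.349. Shoulders or a flattened top can hint at a mixture before the test responds, though they don't prove one.

Fourth, I'll check any feature against the quantiles, the observed range and D'Agostino's skewness test. Density plots can understate skew or spill past hard limits, and MDplot can exaggerate modes, so I won't count small ripples.

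Fifth, I'll simulate 30,000 values from one group, and from two groups 2 to 3 SD apart, applying the same functions and repeating the test about 100 times per setting. The rough thresholds rest on equal Gaussian groups, particular software versions and judgement by eye, so I need my own check. Unequal groups will probably need a wider gap.

Friday's sentence will name the test and the plotting function. If nothing turns up, it will say "no evidence of multimodality" and give the separation I could have detected. I won't claim one population, since equal Gaussian groups under 2 SD apart really do have one peak.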